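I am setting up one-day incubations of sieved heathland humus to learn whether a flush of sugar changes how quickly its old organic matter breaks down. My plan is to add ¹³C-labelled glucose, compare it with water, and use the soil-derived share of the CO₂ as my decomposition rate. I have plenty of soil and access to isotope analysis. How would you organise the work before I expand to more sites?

Start with a pilot that measures nitrogen alongside carbon. In spruce organic soil, a heavy glucose addition depresses native respiration over a day while multiplying gross nitrogen mineralisation severalfold. Microbes are most likely stripping nitrogen from organic matter, although turnover of their own nitrogen could also supply it. Your humus may do the same, in which case CO₂ could mislead you about breakdown.

1. Use water, a realistic dose and a high dose, such as 1,280 mg per kg. State whether you mean glucose or carbon, as they differ 2.5-fold.
2. Prepare one gas set and three extraction sets, each with all treatments in triplicate. Use 10 g moist soil per jar at 20 °C.
3. Add 1.0 mL of water or 6.0 atom% ¹³C-glucose. Mix 0.5 mL of 99 atom% ¹⁵NH₄Cl into every jar, supplying 3.2 mg N per kg.
4. Measure CO₂ and its ¹³C at 0, 4 and 24 hours. At each time, shake one extraction set for an hour with 50 mL of 1 M KCl per jar, and filter.
5. Diffuse the ammonium onto acid traps with 0.2 g MgO, shaking for about 72 hours. Measure its amount and ¹⁵N, confirming that enough remains to quantify.
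6. Calculate native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). A is the atom% ¹³C of the glucose or respired CO₂.
7. Calculate gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). M is ammonium-N per soil mass, E its ¹⁵N atom% excess and t time. Stay within a day, because this assumes steady rates and no return of immobilised label.

If the responses point opposite ways, carry ¹⁵N to your other sites and begin by reporting each flux as amended minus control. In that case, withhold any verdict on breakdown until you have measured microbial biomass nitrogen and a direct rate such as protein depolymerisation.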